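# Co-express an inactive truncation before calling the deleted region essential

A truncated enzyme that depends on a partner protein can be inactive when the two are purified separately and mixed, yet active when they are made in the same cell. This happens with the catalytic domain of the bacterial enzyme ExoS and its human partner, 14-3-3β, made in E. coli and assayed in vitro. With its C-terminal tail, one of its contacts with the partner, the domain is activated by simple mixing. With the whole tail removed, it still binds its partner, but it is inactive after mixing and active after co-expression.

Mapping deletions by mixing alone can therefore make a region look essential for catalysis when it is not, and two usual controls miss the error. Successful mixing with the untruncated enzyme validates the method only for that construct, because a deletion can change how a protein folds or survives on its own. Binding shows that the proteins associate, which does not mean that the enzyme is in a working state.

The likely reason is that the partner acts as a chaperone, covering an aggregation-prone surface as the enzyme is made. It remains possible that differences in expression or purification simply leave more active complex in one preparation. Either way, the result depends on how the protein is prepared.

## What to do

- When a truncation is inactive after mixing, co-express it with its partner and purify the two together, even if it binds well.
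- In a new system, assay that complex beside the same truncation made alone and then mixed, matching the strain, induction, enzyme concentration and excess of partner. Activity only after co-expression indicates that mixing gave a false negative.
- Include a co-expressed, catalytically dead mutant to control for contaminating activity.

Whether co-expression restores the full catalytic rate isn't established, so the deleted region may still contribute. A region that is dispensable in vitro can also matter in cells: the ExoS domain stops yeast growth with its tail but not without it, although yeast has its own 14-3-3 proteins. Co-expressing an active enzyme can harm the expression host, as ExoS complexes do in E. coli.

The false negative is known for this one truncation, and how often it affects other deletions or enzymes isn't established. Keep using mixing for constructs that are active that way. For a truncation that keeps its catalytic residues but is inactive after mixing, co-express it before concluding that the missing region is required.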